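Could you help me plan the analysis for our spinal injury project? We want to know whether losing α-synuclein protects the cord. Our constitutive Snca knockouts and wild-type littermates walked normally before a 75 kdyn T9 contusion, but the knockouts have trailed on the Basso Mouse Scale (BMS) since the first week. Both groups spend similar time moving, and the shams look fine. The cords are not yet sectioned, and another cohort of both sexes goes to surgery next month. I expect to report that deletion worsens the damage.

Hold that conclusion until you have tested whether the knockouts have surviving circuits that lack drive. Their dopamine signalling is altered, and injury probably makes stepping more dependent on descending dopamine. They can therefore lag by roughly two BMS points even with more spared axons. Normal movement time does not exclude this, and shams cannot show a weakness that only injury exposes.

In the next cohort, stimulate the receptors directly, which bypasses dopamine release.

1. Score drug-free BMS before surgery, on days 1 and 3, and weekly from day 7. Build the recovery curve from these scores alone.
2. On days 7 and 14, score both genotypes, then inject the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally. Pilot 0.1 to 2 mg/kg if you change the model. Preferably randomize some mice to vehicle to control for retesting and lasting drug effects.
3. Have the same blinded raters rescore 15 minutes later, recording which mice achieve plantar stepping (BMS of at least 4).
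4. Measure movement time for 10 minutes with and without drug to detect general stimulation.
5. Subtract each mouse's pre-injection score from its post-injection score and compare genotypes. With vehicle groups, test the genotype-by-treatment interaction.

A temporary gain confined to knockouts, without extra activity, suggests weak drive. Equal gains suggest nonspecific facilitation. No gain leaves structural damage, inadequate dosing and other transmitter deficits open.

Judge protection from the tissue. Count axons and neurons out to about 600 µm from the epicentre, since white matter area can miss differences. Analyse by sex, because neuron sparing may be limited to males.

The evidence for this rescue is thin, and controls that already step have less room to improve, so consider adding low-scoring controls. Rescue would show reversibility without proving dopamine deficiency or superior recovery. To assess therapeutic value, suppress α-synuclein temporarily after injury.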